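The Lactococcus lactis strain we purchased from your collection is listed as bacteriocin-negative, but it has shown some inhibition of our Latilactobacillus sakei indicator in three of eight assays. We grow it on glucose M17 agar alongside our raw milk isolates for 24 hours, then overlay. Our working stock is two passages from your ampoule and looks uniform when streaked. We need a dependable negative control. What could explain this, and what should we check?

Lactic acid is the likeliest cause, since acidification on glucose M17 varies with spot size and agar depth. Inhibitors from neighbouring isolates come next, followed by contamination with a producer, which can look identical when streaked.

- Test your working stock and a culture from the earliest stock, each alone, in triplicate. If only the working stock inhibits, replace it. Inhibition only on shared plates implicates neighbours, so space them further apart. If the clearing is streaky or patchy, give the control its own plate, since pouring the overlay may carry a poorly diffusing bacteriocin well away from its producer.
- Compare your usual agar with 0.1 to 0.2% glucose, keeping depth and indicator density constant. If the zones disappear, adopt the lower level.
- Spot proteinase K beside the growth before overlaying. A notched zone suggests a bacteriocin.

If the earliest stock shows protease-sensitive inhibition when plated alone, please send us the lot number and photographs. Plasmid-free L. lactis MG1363 is a well-established alternative control.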